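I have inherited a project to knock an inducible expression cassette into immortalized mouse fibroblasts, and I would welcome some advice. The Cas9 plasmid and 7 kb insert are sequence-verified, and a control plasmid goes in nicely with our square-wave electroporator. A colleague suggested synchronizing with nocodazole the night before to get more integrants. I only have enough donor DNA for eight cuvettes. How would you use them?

Your control transfection says little about synchronized cells, which can mostly die at a normally safe voltage. Spend three cuvettes on cells arrested for 15 hours, using 75%, 85% and 100% of your voltage, and count live transfectants. Synchronizing offers only a small editing benefit, so use four on untreated cells at normal settings: two containing 70 µg/ml nocodazole and two containing matched DMSO. Drug supplied during the pulse may give around four times the apparent knock-in. Findings are limited and inconsistent between groups, so verify junctions before spending your last cuvette.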